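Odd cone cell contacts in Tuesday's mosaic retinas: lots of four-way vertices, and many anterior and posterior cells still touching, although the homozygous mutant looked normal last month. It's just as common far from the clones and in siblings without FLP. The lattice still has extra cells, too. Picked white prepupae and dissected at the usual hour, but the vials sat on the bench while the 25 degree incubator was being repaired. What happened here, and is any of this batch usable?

Your retinas are almost certainly just young, because the pupae developed more slowly on the bench. Anterior and posterior cone cells normally touch first, then pass through a four-way vertex before the equatorial and polar cells meet. The extra lattice cells fit too, as pruning hadn't finished. Seeing the same thing far from clones and without FLP means the clones aren't responsible, so nothing here contradicts last month's homozygotes.

At 20 to 22 degrees, pupae develop at roughly two thirds to four fifths of their 25 degree rate. If they were out the whole time, a nominal 30 hours would be about 20 to 24, and 40 hours about 27 to 32. Bench temperatures wander, so stage these by primary pigment cell wrapping and lattice sorting in the wild-type regions.

The batch is usable for comparing mutant and wild-type ommatidia within each retina, but don't pool it with your 25 degree samples or use it for final contacts or cell counts. You may even have caught a useful window, since a mutant that only slows the contact exchange would look normal later. Score each quartet as anterior-posterior contact, four-way vertex or equatorial-polar contact, ideally with the clone channel hidden, then record which cone cells and surrounding primary pigment cells are mutant. Keep those combinations separate, here and in the repeat, because if your gene affects adhesion, loss from particular cells can matter even when uniform loss doesn't. Compare clones with their immediate neighbours, because maturity varies across the eye, and treat each pupa as one replicate.

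For the repeat, collect white prepupae within a one-hour window and keep them humid at 25 degrees, with a separate thermometer beside the vials to check the repaired incubator. Dissect some at your usual hour and some at about 42 hours, when the pattern should be complete. If you have any bench pupae still at a suitable age, giving them about a third longer than usual is the quickest confirmation. Only if properly aged controls without FLP still look odd would I start checking the stock background.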